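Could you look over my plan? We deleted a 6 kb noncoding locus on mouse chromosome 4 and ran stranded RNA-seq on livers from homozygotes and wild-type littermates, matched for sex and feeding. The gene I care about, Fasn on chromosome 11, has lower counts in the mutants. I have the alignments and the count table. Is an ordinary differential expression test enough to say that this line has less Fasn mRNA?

Yes, use the ordinary test. Counts need extra scrutiny when a gene lies near a deletion, because surviving promoters on either strand can lose their termination signals and send RNA into it. Fasn is on a different chromosome, so no transcript extending from your deletion can reach it.

Give the full raw count table to DESeq2, model litter and genotype, and report the Fasn fold change with its adjusted p-value. If the decrease holds, state that this line has less Fasn mRNA in liver. Finding the mechanism is a separate question.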